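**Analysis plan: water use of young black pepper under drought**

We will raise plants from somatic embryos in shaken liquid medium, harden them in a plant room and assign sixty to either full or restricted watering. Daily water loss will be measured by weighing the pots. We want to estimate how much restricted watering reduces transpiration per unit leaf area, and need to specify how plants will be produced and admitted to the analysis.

**Production.** The available sample depends chiefly on the conversion sugar. Standard 3% sucrose leaves black pepper plantlets with feeble taproots, and roughly half fail to harden despite a charcoal rooting passage. Our estimate would then describe only a selected group of survivors. With 3% glucose, taproots grow thick and branched and almost every plant establishes. This is known for Karimunda and Sreekara, and makes glucose our first choice for other pepper material.

Stocks will be multiplied in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose, as 3% glucose supports little multiplication. Embryos at torpedo stage or later will spend 30 days in the liquid medium with 3% glucose as its sugar, under 16-hour days, with renewal halfway. They will go directly into 1:1 sand and potting soil, under moistened clear bags for 15 days.

**Analysis.** We will report numbers potted and hardened. Sixty established, glucose-converted plants will be randomised, thirty per regime, and we will estimate the difference in mean transpiration with a 95% confidence interval.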